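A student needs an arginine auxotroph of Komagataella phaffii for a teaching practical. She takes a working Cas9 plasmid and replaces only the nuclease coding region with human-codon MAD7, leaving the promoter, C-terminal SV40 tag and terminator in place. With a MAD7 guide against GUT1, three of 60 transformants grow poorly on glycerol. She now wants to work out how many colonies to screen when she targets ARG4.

Question 1. Should she plan around 5% disruption?

She should improve the plasmid first. The SV40 nuclear localization signal serves Cas9 well but can cost MAD7 more than tenfold in this yeast.

Question 2. What should she change?

She should compare SV40 with one C-terminal signal from the host's Set7 protein, ideally across several human-codon genes, because signal and coding sequence interact. Host codon optimization can abolish editing.

Question 3. How should she then size the screen?

She should estimate the best construct's disruption frequency p at ARG4 itself. Screening ln(0.05)/ln(1−p) colonies gives a 95% chance of a hit.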